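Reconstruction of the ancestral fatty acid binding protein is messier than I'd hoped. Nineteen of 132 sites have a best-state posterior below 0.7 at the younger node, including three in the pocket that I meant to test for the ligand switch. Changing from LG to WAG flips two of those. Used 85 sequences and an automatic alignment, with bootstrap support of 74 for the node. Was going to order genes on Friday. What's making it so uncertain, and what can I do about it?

My first suspect is the alignment, followed by thin sampling around that node and then the uncertain topology. Nineteen ambiguous sites out of 132 isn't unusual, and the flips between LG and WAG probably just mean two residues are nearly tied.

Before Friday, realign with MAFFT L-INS-i, compare against known structures, and remove fragments or bad gene predictions. If the pocket columns shift or sit beside gaps, fix those first. If they are stable but the node has long branches or few close relatives, add sequences that split just before and after it, checking paralogue identity carefully. Add them too if a pocket residue appears in separate nested clades but not in early branches, since sparse sampling can merge later, independent gains into one ancestral change. Then reconstruct on the plausible alternative trees, since support of 74 matters mainly if those change your residues. Use the best-fitting model, with rate variation among sites.

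If the pocket stays ambiguous, settle its importance experimentally. Two candidates at each of three sites gives only eight combinations, which is affordable for such a short gene. Order those, the older ancestor, and one version carrying the second-best residue at every site where it exceeds about 0.2. If the younger versions agree on ligand preference, that phenotype is robust to the ambiguity. If not, you've found residues that affect specificity, though the timing of the switch stays uncertain. All these versions share the same sampling, so credit a substitution with the historical switch only if its placement also holds as you add sequences.

I'd delay the order only if the alignment or sampling checks are still changing the sequence.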